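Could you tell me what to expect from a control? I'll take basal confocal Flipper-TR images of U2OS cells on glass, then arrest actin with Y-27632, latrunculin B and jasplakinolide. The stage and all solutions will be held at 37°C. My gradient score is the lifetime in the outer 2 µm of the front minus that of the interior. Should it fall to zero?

A temperature jump on adding drugs is the usual worry, but your warmed solutions cover that. I'd look instead at sampling where two surfaces meet, since whatever adjoins a structure gets included in its reading unless the two are resolved. Loose pigment clinging to a purified photosystem, for example, shows up in spectra as though built in.

At the outline, your section includes free upper membrane, which on glass reads about 0.25 ns above adhered membrane. Expect a positive score after arrest, easily mistaken for an actin-independent tension gradient.

A high-lifetime rim 1–2 µm wide survives arrest, probably because of that overlap. What should disappear is the long, roughly linear decline behind it. Replace your score with a slope fitted from about 3 to 10 µm inward, keeping the window fixed across treatments. Persistently migrating cells should fall by roughly 0.01–0.02 ns/µm before the drugs, and be nearly flat afterwards.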